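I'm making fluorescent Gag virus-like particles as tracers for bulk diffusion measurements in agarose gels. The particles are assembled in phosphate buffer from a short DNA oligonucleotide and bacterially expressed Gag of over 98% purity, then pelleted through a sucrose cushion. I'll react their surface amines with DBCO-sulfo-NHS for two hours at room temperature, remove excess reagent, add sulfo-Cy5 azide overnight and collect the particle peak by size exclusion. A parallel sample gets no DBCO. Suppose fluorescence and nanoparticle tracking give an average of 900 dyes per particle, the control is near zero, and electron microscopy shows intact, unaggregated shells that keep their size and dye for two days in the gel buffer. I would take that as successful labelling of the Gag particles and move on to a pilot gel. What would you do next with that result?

Your near-zero control says a good deal. Dye that was merely stuck to the shells, trapped inside them or trailing into the particle peak would have appeared without DBCO too, so the signal depends on the linker. Could the linker have labelled something other than Gag? Phosphate and residual sucrose have no amines, and the amines on DNA bases react poorly with NHS esters. With protein over 98% pure and particles assembled in vitro, there is also no plausible population of vesicles to carry that much dye into the same peak.

The attachment may not be exclusively what you drew. Strained alkynes such as DBCO can react slowly with cysteine thiols, which Gag has, and acylating lysines could weaken its grip on the oligonucleotide. Those reactions would matter if you were mapping labelled sites or studying assembly. For a tracer, they matter if they cause clumping, disassembly or dye loss, and you would have seen intact, separate shells keeping their size and dye for two days in the relevant buffer.

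The surface will have changed somewhat as well. Each modified lysine loses a positive charge, DBCO adds a hydrophobic patch, and the dye brings sulfonates. However, a shell contains a few thousand Gag molecules, so 900 dyes is well under one per protein. Agarose is hydrophilic and nearly neutral, and its few charged groups are negative, so making the particles more negative is unlikely to make them stick. Neighbouring dyes may quench one another and make the count approximate, but a diffusion coefficient doesn't depend on that count, provided fluorescence stays proportional to particle concentration.

The most damaging fault for a bulk measurement would be free dye or labelled Gag running ahead of the shells and making diffusion look fast. Size exclusion removes those at the start, and the retention result argues against their reappearing.

I would be confident calling this successful labelling. How the particles move through agarose is something further characterization in solution won't tell you, so go ahead with the pilot gel as planned.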